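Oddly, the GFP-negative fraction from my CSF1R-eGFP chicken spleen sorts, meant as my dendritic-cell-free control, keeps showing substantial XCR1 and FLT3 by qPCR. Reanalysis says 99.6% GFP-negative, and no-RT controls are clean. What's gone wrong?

Most likely the sort worked and your GFP-negative fraction really contains dendritic cells. Reanalysis shows that the cells lack GFP, but that only makes them DC-free if the reporter labels every DC. In these birds, roughly a fifth of splenic cDCs are GFP-negative or low. They carry as much surface CSF1R as the rest, but the transgene doesn't faithfully track the protein.

The quickest test is to stain unsorted spleen for FLT3, XCR1 (using fluorescent XCL1), MHCII, CD45 and viability. Exclude dead cells, which also bind XCL1. Gate the FLT3-high, XCR1-positive cDCs without using GFP, then look at their GFP against a non-transgenic bird. Expect a negative or low minority, which a stricter GFP gate won't fully remove. Check several birds, since the proportion may vary, and stain the sorted negative fraction as well.

The second possibility is carryover. The remaining 0.4% can matter because cDCs are a small fraction of spleen to begin with. Compare unsorted cells, the negative fraction and purified cDCs by qPCR at equal input. Even if every contaminant were a cDC, you would expect a signal roughly eight cycles later than in pure cDCs, assuming similar RNA content. A much smaller gap, or little depletion relative to unsorted spleen, favours missed DCs. For carryover, use purity mode with tight singlet gates, or sort twice.

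If staining finds no DCs, check melt curves and product sizes, and sequence the amplicons, since clean no-RT controls don't exclude off-target amplification from cDNA. Progenitors could contribute FLT3, but finding XCR1 with it points to cDCs.

For the next control, sort live CD45-positive singlets that are negative for GFP, FLT3 and XCR1, and confirm depletion by qPCR. If you only need a negative RNA sample, sorted CD3-positive T cells are simpler. Also drop the GFP requirement from your DC gate if you want total cDCs, because your positive sorts will have been missing the GFP-negative ones.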